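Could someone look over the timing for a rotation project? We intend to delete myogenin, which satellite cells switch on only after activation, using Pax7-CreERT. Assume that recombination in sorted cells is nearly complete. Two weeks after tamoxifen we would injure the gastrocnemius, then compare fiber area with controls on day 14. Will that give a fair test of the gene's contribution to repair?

The thing to ask of any such schedule is whether the resting cells could carry protein made before the gene was deleted. That is a concern with CaMKII, which can still be detectable in quiescent satellite cells three months after tamoxifen. When a protein stays despite good recombination and declines only after regeneration, it makes sense to try a preparatory injury and score a second one.

Myogenin, as you say, comes on after activation. Your quiescent cells have no stock of it, and by the time they would normally make it, nearly all will lack a working gene. The first repair already tests how they manage without it.

Give Cre-negative floxed littermates and Cre-only controls the same tamoxifen and injury. Measure cross-sectional area blind to genotype, and treat each mouse as one replicate. An additional injury would take about two more months and could carry damage from a defective first repair into your measurement. Run the single injury you have proposed.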